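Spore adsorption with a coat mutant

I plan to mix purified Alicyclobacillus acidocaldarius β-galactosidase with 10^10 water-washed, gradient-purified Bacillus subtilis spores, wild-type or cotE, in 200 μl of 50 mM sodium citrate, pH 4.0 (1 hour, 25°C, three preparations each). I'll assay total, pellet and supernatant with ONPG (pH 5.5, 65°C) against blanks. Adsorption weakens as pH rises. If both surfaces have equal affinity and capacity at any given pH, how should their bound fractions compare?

Your ONPG signal reports active enzyme wherever it ends up, so it could mimic binding if enzyme aggregated at pH 4 and pelleted by itself. A spore-free tube would reveal that, although it should affect both strains alike. Spores also scatter at 420 nm, but clearing the stopped reactions and using matched spore blanks deals with that.

The more interesting possibility is that water-washed spores take up protons, and losing the outer coat changes how many. Identical surfaces could then bind differently because they sit at different pH. However, your 10 μmol of citrate absorbs roughly 6 μmol of protons per pH unit here. Your spores weigh roughly 3 to 5 mg dry and might consume 1 to 2 μmol, raising the pH by a few tenths. Only the difference between strains matters, and both retain their cortex and much of their coat protein. I would estimate a gap of about 0.1 unit or less, too little for a substantial binding difference unless the pH dependence is exceptionally steep.

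With equal affinity and capacity, you should therefore see approximately equal bound fractions. Measuring each supernatant's pH will confirm matched conditions, and a large, reproducible difference would point to a real difference between the surfaces.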